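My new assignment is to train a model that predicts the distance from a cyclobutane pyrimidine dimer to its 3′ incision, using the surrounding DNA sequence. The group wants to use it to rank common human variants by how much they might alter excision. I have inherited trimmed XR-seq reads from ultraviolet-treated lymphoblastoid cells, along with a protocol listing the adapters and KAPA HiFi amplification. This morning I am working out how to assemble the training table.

My labels will come from read ends, so any sequence-dependent error in those ends is exactly what the model will learn. KAPA HiFi can amplify a fragment that never received its 3′ adapter if the primer anneals to insert bases resembling the adapter's start. Trimming takes those bases off, leaving a clean alignment roughly three or more nucleotides short. My model would conclude that this triplet draws the cut toward the lesion, and variants creating it could top the ranking. Held-out reads would share the error, so validation would not warn me.

The labels need checking first.

1. I will align with mismatches permitted and score each length as read count times peak positional dipyrimidine frequency. Sharp drops will set my range, probably 22–30 nucleotides. That alone is insufficient, because truncated reads overlap genuine lengths.
2. I will look up the three reference bases beyond each 3′ end, in the read's orientation.
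3. For each length, I will divide the share matching our adapter's first three bases by the product of their background frequencies. Enrichment concentrated in short reads points to mispriming. Without enrichment, I will skip filtering.
4. If it is there, I will delete matching reads at all lengths. This is the decisive step. I cannot rescue their labels by adding three bases, since the real ends are unknown.
5. I will inspect two-base matches but retain them, because removing them loses many good reads for little benefit.
6. I will exclude matching background sites as well. About 1–2% of real cuts will be lost, and the model must not learn that gap as biology. Variants creating or destroying the triplet at a candidate cut will be flagged as unscorable.
7. Using reads whose only mismatch is cytosine to thymine, I will plot lesion position by length. Most should fall 4–10 nucleotides from the 3′ end, and any short-read pileup at 1–3 should diminish after filtering.

I cannot prove mispriming for an individual read, so I will also examine the trained model for adapter-like features before ranking variants.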